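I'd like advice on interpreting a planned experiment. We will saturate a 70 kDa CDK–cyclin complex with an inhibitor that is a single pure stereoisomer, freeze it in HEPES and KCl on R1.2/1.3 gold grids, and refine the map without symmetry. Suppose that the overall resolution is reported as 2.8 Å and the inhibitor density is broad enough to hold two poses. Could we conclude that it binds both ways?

A mixture of isomers would be the common objection, and your pure compound disposes of it. My concern is that you are using one resolution figure to vouch for sharpness in three dimensions. If most particles lie the same way up, probably held by one face at the air–water interface, the data can be excellent across the image plane and poor in depth. The overall figure conceals the difference.

Your kind of complex can be very strongly oriented under these conditions. A single pose could then be stretched until it accommodates two, sending your chemists after a binding mode that doesn't exist. So you couldn't conclude that yet, especially if nearby side chains were stretched in the same direction.

Build the correction into the sample, as tilting adds ice to the beam path and leaves gaps in coverage. With the protein on ice at 0.4 mg/mL, add your inhibitor and 200 µM of the lysine-rich additive peptide, the 21-residue one resembling cyclin B1's amino terminus. Maps near 2.3 Å are possible this way, though few complexes have been tried and the mechanism is unproven. Before the main run, refine at least 500 movies in 3D and compare angular spread and directional resolution with a no-peptide control. Model two poses only if they persist in a well-covered map whose surrounding side chains are sharp from every direction.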